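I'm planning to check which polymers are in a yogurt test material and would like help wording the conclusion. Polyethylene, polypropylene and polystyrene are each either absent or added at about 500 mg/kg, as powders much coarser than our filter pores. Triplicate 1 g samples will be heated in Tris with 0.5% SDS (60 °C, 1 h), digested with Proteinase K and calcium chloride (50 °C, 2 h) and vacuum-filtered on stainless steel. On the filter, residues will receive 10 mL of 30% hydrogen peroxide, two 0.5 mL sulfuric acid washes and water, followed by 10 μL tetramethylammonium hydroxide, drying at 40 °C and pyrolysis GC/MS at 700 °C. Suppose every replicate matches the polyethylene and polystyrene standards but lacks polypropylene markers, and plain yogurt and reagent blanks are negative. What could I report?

Any added polymer would contribute about 500 μg to each sample, far above the roughly microgram or lower amounts that pyrolysis GC/MS normally detects. Missing polypropylene would therefore require almost complete loss in every replicate.

The preparation offers no plausible route to that. The powder is too coarse to pass the filter, the preparation temperatures are far below its melting point, and polypropylene withstands detergent, protease and brief peroxide and acid washes. Slight surface oxidation would not erase its markers, such as 2,4-dimethyl-1-heptene. Recovery of polyethylene also shows that a similarly buoyant powder reaches the instrument. Milk fat and protein can mimic some polyethylene and polystyrene products, but your negative yogurt and reagent blanks address that.

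You could report: "Polyethylene and polystyrene were identified in all three replicates by pyrolysis GC/MS. Polypropylene was not detected, and plain yogurt and reagent blanks were negative. The results indicate that the material was spiked with polyethylene and polystyrene, but not polypropylene."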